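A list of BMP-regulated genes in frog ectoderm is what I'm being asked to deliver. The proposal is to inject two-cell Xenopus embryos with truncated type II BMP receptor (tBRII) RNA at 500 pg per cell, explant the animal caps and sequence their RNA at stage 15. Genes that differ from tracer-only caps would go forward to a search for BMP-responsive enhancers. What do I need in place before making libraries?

I should blot for both phospho-Smad1/5/8 and phospho-Smad2 before sequencing anything. In caps, tBRII suppresses Activin/Nodal signaling in addition to BMP signaling. At the proposed dose, I should expect phospho-Smad1/5/8 to be roughly halved and phospho-Smad2 to be mostly gone. The gene list would then mix responses to two pathways, and extra replicates wouldn't separate them. Perhaps the receptor binds Activin-pathway ligands and receptors, or perhaps the loss follows a change in cell fate. Results aren't uniform across labs, so my own caps must settle which treatment I use.

First, I'll collect stage 15 caps at the working dose, with tracer-only siblings, and blot equal amounts of protein. If control phospho-Smad2 is too weak to read, I'll repeat with 50 pg of Smad2 RNA in every group.

Second, if phospho-Smad1/5/8 goes down and phospho-Smad2 stays level, I'll keep the dose and interpret the sequencing as proposed.

Third, if phospho-Smad2 goes down, I'll test decreasing amounts of RNA against both readouts. The onset of Smad2 suppression sets my ceiling, and I still need a clear BMP reduction below it. Whether such a window exists is an open question.

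Fourth, if I find no window, I'll move to 20 µM dorsomorphin with a vehicle control, confirming that it reduces phospho-Smad1/5/8 and leaves phospho-Smad2 largely intact. I have little room to go higher, because it lowers Smad2 activity at 30 µM and kills cells at 40 µM. To flag Activin/Nodal-responsive genes, I can add a separate 100 µM SB431542 group. That needs both blots too, as it lowers phospho-Smad1/5/8 slightly at that concentration and substantially at 200 µM.

I'll make libraries from whichever BMP treatment proves selective. If neither does, I'll deliver the list as genes responding to dual inhibition and won't pass them on as BMP targets.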